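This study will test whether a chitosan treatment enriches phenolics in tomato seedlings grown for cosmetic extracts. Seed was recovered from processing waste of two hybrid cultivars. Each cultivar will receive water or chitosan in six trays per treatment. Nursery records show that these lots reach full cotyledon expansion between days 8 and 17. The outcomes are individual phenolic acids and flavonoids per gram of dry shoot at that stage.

**Sampling.** Every tray will supply an early and a late sample, because seedlings of identical appearance but different ages may differ in both composition and response. One combined extract could hide an effect, or create one if chitosan alters emergence. Windows will be fixed beforehand using about 200 seeds per lot. Ready shoots will be picked daily, and each cohort counted, measured, freeze-dried and weighed separately.

**Primary analysis.** Each compound and class will be modeled as:

concentration ~ treatment × cohort × cultivar + (1 | tray)

The random term accounts for samples sharing a tray. Chitosan effects will be reported within each cohort and cultivar, alongside cohort shares.

**Secondary analysis.** Whole-tray concentration will be C = (1 − w)E + wL, where E and L are the cohort concentrations and w is the late fraction of dry mass. Substituting the control's w will show how much reflects a changed mixture.

**Limitations.** Support for this design is limited to melon under salt, so the cohort terms will test its relevance to tomato. They cannot distinguish germination speed, exposure duration and genotype.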